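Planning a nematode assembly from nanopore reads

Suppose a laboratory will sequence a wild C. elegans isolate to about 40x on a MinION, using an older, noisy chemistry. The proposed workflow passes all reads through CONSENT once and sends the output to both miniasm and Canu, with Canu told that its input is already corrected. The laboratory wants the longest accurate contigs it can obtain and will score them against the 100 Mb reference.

Corrected long reads that suit one assembler can be poor input for another. With noisy PacBio reads from Arabidopsis, or simulated ones from C. elegans, substituting CONSENT for Canu's correction lowers NGA50, a measure of correctly aligned contig length, more than tenfold. Miniasm does far better on the same input, so its success says little about Canu. Although the effect is known from PacBio data, a noisy nanopore project should sensibly start from the same default.

Branch the workflow before any correction. Supply the raw reads to Canu with `-nanopore` and `genomeSize=100m`, and let it correct, trim and assemble them. Prior correction can fragment miniasm assemblies too, so run that program twice, once on corrected reads and once on raw reads followed by polishing. Score base accuracy as well as contiguity, because unpolished miniasm contigs keep the errors of their reads.

Compare each assembly's total length, and its length in contigs over 50 kb, with 100 Mb. If an externally corrected run falls far short on either, replace it with a raw-read run before adjusting parameters. Among the full-length assemblies, keep the one with the highest NGA50 at acceptable base accuracy.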